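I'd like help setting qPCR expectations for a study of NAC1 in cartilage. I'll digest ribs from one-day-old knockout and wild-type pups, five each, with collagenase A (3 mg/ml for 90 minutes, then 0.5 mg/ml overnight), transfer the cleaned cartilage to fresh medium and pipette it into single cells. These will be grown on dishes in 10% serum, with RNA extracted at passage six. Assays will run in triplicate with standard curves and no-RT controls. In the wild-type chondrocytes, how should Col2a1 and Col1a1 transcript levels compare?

Freshly isolated neonatal rib chondrocytes express abundant Col2a1 and comparatively little Col1a1, provided that the perichondrium has been removed well. Your RNA, however, will come from cells passaged six times on dishes in serum, and that changes the expectation.

Under those conditions, chondrocytes spread, form stress fibres and dedifferentiate into fibroblast-like cells. Col2a1, Acan and Sox9 fall while Col1a1 rises. In mouse cells this is usually evident within the first couple of passages, so passage six is well beyond the point at which you could expect a cartilage profile. Any surviving perichondrial fibroblasts will also have had time to expand, pushing the ratio the same way. Standard curves and no-RT controls will help you measure this altered state accurately, but cannot correct it.

Culturing both genotypes identically does not rescue the cartilage question, because a difference could reflect how NAC1 affects dedifferentiation or growth on plastic. Extract RNA from fresh cells or from dense, unpassaged cultures within a few days, pooling pups within each genotype if the yield requires it. If expansion is unavoidable, pellet or alginate culture may restore some cartilage expression, although recovery is often poor after so many passages.

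In your wild-type cells at passage six, expect Col1a1 to exceed Col2a1, probably by roughly tenfold or much more, with Col2a1 low and possibly near the detection limit.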